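To make yeast start producing a protein when its glucose runs out, engineers need a suitable genetic switch. The ADH2 promoter looks ideal, being strong in cells grown on ethanol. In minimal medium, however, it is weak in cells that reach ethanol by finishing their glucose, possibly because protein synthesis is by then limited.

Rat insulin-producing cells also answer according to their past. A steroid that prompts division when added during their first three days in serum-free culture can do nothing when first added near the week's end. The reason is unknown, but in both systems the present conditions are insufficient to predict the response.

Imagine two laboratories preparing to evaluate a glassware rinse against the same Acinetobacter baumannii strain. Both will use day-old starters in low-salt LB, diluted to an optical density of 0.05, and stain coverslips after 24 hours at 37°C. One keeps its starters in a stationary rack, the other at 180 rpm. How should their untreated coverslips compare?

The protocols converge only at the dilution, and a physiological state can survive being diluted. Rack and shaker are two different pasts, like the yeast's two diets or the rat cells' two waiting times. A disagreement is therefore likely, and could be wrongly blamed on a drifting strain or careless staining.

Its direction is a particular fact about this bacterium: the stationary starter should give much more biofilm, probably because chemical signals between cells build up in unshaken broth. The size varies and must be measured. For a strong signal, both laboratories should agree on one vessel and volume, leave starters unshaken for about 24 hours at 37°C, and mix them only when ready to dilute.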